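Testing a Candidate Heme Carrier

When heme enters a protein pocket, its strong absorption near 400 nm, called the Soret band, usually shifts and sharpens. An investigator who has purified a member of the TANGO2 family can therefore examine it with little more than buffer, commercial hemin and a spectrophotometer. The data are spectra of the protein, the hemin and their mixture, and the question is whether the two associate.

Most people would mix and scan within the hour, which risks a false negative. With ferric hemin, the band near 412 nm may emerge only after four hours or more. Reductant can accelerate its appearance and increase its height. Therefore, prepare parallel reactions containing either no dithiothreitol or 5 mM, and follow both in darkness for six hours. Subtract identically aged controls of each component, since dithiothreitol also acts on heme. Only then titrate or report a negative. These timings derive chiefly from one bacterial protein, so each homolog needs its own time course.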